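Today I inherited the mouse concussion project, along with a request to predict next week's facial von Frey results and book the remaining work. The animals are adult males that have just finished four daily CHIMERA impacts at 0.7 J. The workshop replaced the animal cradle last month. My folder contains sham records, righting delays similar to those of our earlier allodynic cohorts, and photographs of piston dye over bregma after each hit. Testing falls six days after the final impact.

I should predict a clear fall in periorbital thresholds and book the normal schedule. The new cradle would have worried me if it had shifted the heads so that the piston struck toward the nose. Contact about 5 mm forward can leave thresholds close to sham, and I would get no warning from righting times, because mice can stay unconscious just as long. But the photographs show dye over bregma for these very animals. Site, energy, impact count and sex all fit the established conditions, so I have no reason to add a positioning pilot or alter the dose.

Counting from the last impact, I will reserve day five for grimace scoring, day six for filaments and day seven for collecting trigeminal ganglia to measure Egr1. I need to fit in habituation beforehand and ask a colleague to code the cages.

For analysis, I will treat each mouse as one observation and calculate the injured-minus-sham difference with a confidence interval. Our earlier cohorts are a reasonable guide to its size, allowing for ordinary variation between batches.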